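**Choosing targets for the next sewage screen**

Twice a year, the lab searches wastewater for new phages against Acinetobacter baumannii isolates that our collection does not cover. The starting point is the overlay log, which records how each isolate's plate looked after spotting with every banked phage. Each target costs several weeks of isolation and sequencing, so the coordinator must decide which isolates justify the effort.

1. Retest pairs logged as blank or clearing only, because banked phages may still replicate on them in broth.
2. Shake each isolate in LB with 10^4 PFU/ml for three days at 37°C. Transfer 1:100 daily to dilute unreplicated phage below detection.
3. Titre filtrates on another strain where that phage plaques, since both the isolate's lawn and its growth curve can hide replication.
4. Include phage-only, bacteria-only and known-host controls to expose carryover, prophages and inactive stock.
5. Prioritise isolates that sustain no phage, since these are the likeliest gaps.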